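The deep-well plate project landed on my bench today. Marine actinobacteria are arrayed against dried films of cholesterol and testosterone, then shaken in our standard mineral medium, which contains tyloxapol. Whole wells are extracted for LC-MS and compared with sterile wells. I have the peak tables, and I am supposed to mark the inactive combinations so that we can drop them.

I cannot drop anything yet, because these wells only tested delivery with tyloxapol. A strain may need a different carrier for each steroid, and neither solubility nor its success in a neighbouring well tells me which. I will replate every inactive pair with methyl-β-cyclodextrin at a tolerated level, and also with no carrier, leaving tyloxapol out of both. Each version needs matching sterile and steroid-free wells. I will calculate removal as 1 − (culture peak ÷ sterile peak). Reproducible removal under any of the three conditions keeps that pair in the project.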